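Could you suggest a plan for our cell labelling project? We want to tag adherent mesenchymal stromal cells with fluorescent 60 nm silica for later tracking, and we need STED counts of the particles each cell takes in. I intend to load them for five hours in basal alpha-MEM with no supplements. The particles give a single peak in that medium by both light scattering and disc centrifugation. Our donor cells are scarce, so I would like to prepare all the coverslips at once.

Start with just one coverslip, and load it using particles freshly diluted in alpha-MEM plus 10% serum. Your sizing peaks cannot predict behaviour on cell surfaces. In unsupplemented medium, silica may form micrometre-scale clumps there, swamping the STED detector and leaving the software no boundaries between particles. Weaker excitation merely hides the individual ones.

Wash twice, fix and inspect that coverslip, because this approach has little support beyond lung epithelial cells. If large clumps remain, reduce the concentration. Commit the remaining donor cells once the images show well-separated spots.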